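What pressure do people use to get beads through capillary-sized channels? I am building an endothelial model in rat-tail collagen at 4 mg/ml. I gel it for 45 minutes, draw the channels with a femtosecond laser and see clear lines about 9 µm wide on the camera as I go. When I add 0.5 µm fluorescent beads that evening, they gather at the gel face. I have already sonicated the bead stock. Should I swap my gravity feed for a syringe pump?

Your channels have most likely closed, so leave the pump aside and change when you write. The lines on the camera were gas from laser cavitation, which can prop a lumen open for as long as two hours. In collagen set only 45 minutes earlier, the walls come back together as the gas leaves, and the beads have nowhere to go.

Make another batch on surfaces treated with aminosilane and then glutaraldehyde, and **keep the set gel hydrated for about 24 hours before it meets the laser**. Work out your power and scan speed again in that older gel, at each depth you use. Once the written channels are free of bubbles, look for open cross-sections by confocal reflectance. You can expect lumens of around 8 µm. Then try the same beads with your gravity feed, before introducing endothelial cells.

The evidence for waiting is qualitative, and the reason it helps is unsettled. If you need a faster turnaround, write one pattern in gels of several ages and take the youngest that consistently stays open and passes beads.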